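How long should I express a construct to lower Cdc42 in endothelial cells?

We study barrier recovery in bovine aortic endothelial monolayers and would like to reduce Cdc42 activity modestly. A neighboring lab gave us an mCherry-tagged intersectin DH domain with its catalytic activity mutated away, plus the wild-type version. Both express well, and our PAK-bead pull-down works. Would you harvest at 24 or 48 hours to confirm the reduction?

Find out which way Cdc42 moves before optimizing the time. Your construct could increase it. Dbl-family GEFs are held inactive by working non-muscle myosin II, which binds the DH domain. A dead domain can compete for that site and apparently set functional GEFs loose. Reports are inconsistent, and I would not assume this carries over to intersectin in endothelium without the following pilot.

1. Inventory what the isolated domain can bind. Sequestering Cdc42 or an activator would give the decrease you want. Sequestering an inhibitor would do the opposite.

2. Above all, run mCherry alone beside both fragments, with the fragments equally expressed. Fold activation equals the sample's bound/total GTPase ratio divided by mCherry's. If both fragments sit similarly above one, suspect an effect independent of catalysis. Comparing them only with each other would conceal it.

3. Blot for both Cdc42 and Rac1, as different cell types respond through different GTPases.

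4. Give every dish the same growth supplements and the same interval before lysis. Growth factor signaling can transiently release GEFs within minutes.

5. Capture an endogenous GEF, such as βPIX, with an antibody directed outside the DH domain. Less myosin IIB per unit of captured GEF points to displacement.

6. Inhibit myosin separately, beginning with 50 µM blebbistatin for 30–60 minutes. Judge this by binding and GTPase activity, since the drug also changes monolayer mechanics.

7. Ask whether displacement persists under dominant negative PAK1, because Cdc42 activation can cause dissociation as well as follow it. Also deplete endogenous GEFs, singly and together, to see whether the rise shrinks. Other mechanisms may still contribute.

If little GEF is bound to myosin in your monolayers, there may be no rise. A full-length dead GEF might act as a dominant negative through its other domains, but validate that against mCherry too.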